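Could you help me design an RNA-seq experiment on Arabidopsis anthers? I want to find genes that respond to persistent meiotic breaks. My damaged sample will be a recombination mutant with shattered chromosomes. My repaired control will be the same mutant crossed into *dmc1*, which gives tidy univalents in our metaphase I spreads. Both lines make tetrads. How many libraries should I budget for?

Validate that control before ordering libraries, or you may compare two damaged samples. Tidy univalents can carry breaks, probably held together by sister cohesion until anaphase II. Score fragments in about 50 anaphase II to early telophase II cells per genotype, across several plants, including both single mutants. Count seeds per silique as well. Label the double mutant repaired only if breaks demonstrably form and late fragmentation stays near the *dmc1* level, with seed set approaching that of *dmc1*. Otherwise, use *dmc1* itself as your repaired control, and then plan replication.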